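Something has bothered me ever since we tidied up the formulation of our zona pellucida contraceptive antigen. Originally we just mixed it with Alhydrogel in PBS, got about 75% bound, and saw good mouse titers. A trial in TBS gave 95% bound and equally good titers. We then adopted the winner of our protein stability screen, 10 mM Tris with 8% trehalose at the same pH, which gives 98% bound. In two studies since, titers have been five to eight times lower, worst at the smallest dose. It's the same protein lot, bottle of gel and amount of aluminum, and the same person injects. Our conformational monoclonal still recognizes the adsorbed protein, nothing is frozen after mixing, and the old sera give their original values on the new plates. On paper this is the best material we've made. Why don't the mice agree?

The likeliest cause is the loss of salt. PBS and TBS contain about 140 to 150 mM NaCl, whereas your Tris gives an ionic strength under 10 mM and trehalose adds none. Aluminum hydroxide in low salt can bind nearly all the antigen yet immunize poorly, so percent bound doesn't rank potency. I'd consider these causes in order:

1. Low salt has changed the gel. Salt screens particle charge and promotes aggregation, which may help the response, though that mechanism is unproven and the effect may vary by antigen. Restore NaCl to 140 mM final, allowing for the gel's volume, then recheck adsorption and monoclonal binding.

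2. Tight binding is limiting release. Incubate all three formulations in serum-containing PBS at 37°C, and measure released antigen by ELISA at 1, 4 and 24 hours. If the new one releases less, restore the salt or pretreat the gel with phosphate, trying 2 to 10 mM.

3. Rapid binding is loading only some particles. Compare microscopy and settling, and add dilute antigen slowly to stirred gel.

4. The protein is partly unfolding on the surface, which one monoclonal can miss. Compare how well fresh and aged formulations deplete your old sera of antibody. If aging matters, mix just before dosing.

Next, compare TBS, Tris with trehalose, that buffer plus 140 mM NaCl, and a phosphate-treated version in mice at your lowest dose, and choose by titer. Rescue by salt would clear the trehalose, though that mix is hypertonic, so reduce the sugar to about 2% for routine use.

If you need working material now, store the protein in trehalose and adsorb in TBS. Your screen picked the best storage buffer, which needn't be the best one for immunizing.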